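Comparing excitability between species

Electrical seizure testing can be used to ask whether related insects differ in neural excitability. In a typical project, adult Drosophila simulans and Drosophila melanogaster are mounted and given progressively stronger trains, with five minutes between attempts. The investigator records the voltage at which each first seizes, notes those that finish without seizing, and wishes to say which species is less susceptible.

Every animal reaching the highest voltage has already received several weaker trains. These can apparently suppress seizures despite the rests, to an extent that varies with genotype, so non-responders need not have high thresholds. Support is limited, and the effect needs checking in each species.

Assign separate animals at random to the full series or to one beginning well above the usual seizure voltage, keeping the same maximum. Compare the proportions seizing under both. A species gap that persists supports different baseline susceptibility. One confined to the full series suggests stimulation history.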